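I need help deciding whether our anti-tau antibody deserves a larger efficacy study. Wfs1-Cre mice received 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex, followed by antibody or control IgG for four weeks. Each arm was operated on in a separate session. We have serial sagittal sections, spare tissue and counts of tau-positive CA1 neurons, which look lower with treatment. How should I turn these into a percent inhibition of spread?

Establish that the arms were injected at comparable depths before calculating inhibition. Wfs1-Cre does not by itself commit tau to CA1. At AP −4.85 and ML +3.45 mm, an injection at DV −3.3 mm favors CA1, but one at DV −3.7 mm sends tau toward the dentate gyrus and labels CA1 less. If the antibody session ran deep, an inactive treatment could look protective.

1. Give a colleague coded images of the injection sites with the hippocampus hidden. Ask for each center, its ventral extent and a dorsal or ventral classification.

2. Tabulate placement against treatment. If treated mice are all ventral and controls all dorsal, these data cannot separate drug from depth. Repeat at DV −3.3 mm with treatments randomized within sessions.

3. Anchor the classification with a Cre-dependent reporter at both depths, co-stained for Wfs1 and reelin. Look for terminals in CA1 stratum lacunosum versus the dentate molecular layer. The available evidence gives only a direction of change, so it offers no correction factor for deep injections.

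4. Recount both subfields from about 0.9 to 3.2 mm lateral. Score a soma as positive when its human tau signal is at least double that of negative neurons in the same image, and divide counts by area.

5. Subtract dentate density from CA1 density in each animal. Controls should be positive with dorsal placement and may be negative with ventral placement. Do not use this result to reassign placement.

6. Check CA1 for transgene RNA by in situ hybridization, since its neurons express Wfs1 and can activate stray vector. Expect only a small minority of tau-positive cells to be explained this way after dorsal injection. Add one-week animals to confirm that tau starts out largely entorhinal.

7. Using dorsal animals alone, calculate 100 × (1 − mean treated CA1 density / mean control CA1 density), with a confidence interval based on mice. Report ventral animals separately.

A reduction that persists among matched placements would support the larger study.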